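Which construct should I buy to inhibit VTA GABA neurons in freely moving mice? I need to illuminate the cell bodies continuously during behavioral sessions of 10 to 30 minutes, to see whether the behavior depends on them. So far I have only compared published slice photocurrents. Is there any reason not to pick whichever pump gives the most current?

Yes, because slice currents do not tell you how a cell and its circuit respond to prolonged pumping. Ranking by current will probably lead you to eArch3.0, whose effect on these neurons can wear off substantially within a minute. You could then miss a real behavioral role.

Buy Cre-dependent eNpHR3.0. Despite its reputation for inactivation, it can maintain inhibition here for half an hour with about 10 mW of 532 or 561 nm light.

The evidence is slim and not every lab sees the same thing, so test a few mice with optrodes for your longest session. Compute 100 × light-on rate / light-off rate in the same behavioral state, binning by seconds through minute one and by minutes afterward. Compare each bin with 100% using Bonferroni-corrected one-sample tests. You want values that drop and stay about equally low. Values creeping back toward 100% indicate escape.

Look for rebound if you test behavior after the laser stops, and validate afresh for terminals, other cell types or longer sessions.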